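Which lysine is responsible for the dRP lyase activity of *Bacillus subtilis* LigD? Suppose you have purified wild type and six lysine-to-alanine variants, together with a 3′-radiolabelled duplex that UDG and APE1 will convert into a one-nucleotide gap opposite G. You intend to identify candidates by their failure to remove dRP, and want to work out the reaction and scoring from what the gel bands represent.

Each band records a fate of the labelled strand: it keeps dRP, loses it, or loses it and is sealed. With this LigD, detectable loss from a UDG/APE1 gap requires filling. Omitting metal and nucleotide because lyase chemistry needs neither therefore makes even wild type negative.

It follows that reactions need 0.64 mM MnCl₂ and 10 µM CTP. Use 57 nM protein and 0.53 nM DNA for 30 minutes at 30°C, followed by fresh 100 mM NaBH₄ on ice and urea-PAGE. Since sealed and uncut strands coincide, release equals the dRP-free plus full-length lane fractions, minus their no-LigD values.

Is this sure to identify the lysine? You can rely on partial wild-type release, about half to two-thirds, but a negative mutant might simply fail to fill. A pre-filled nick removes that dependence. Anneal two adjacent strands to a template, with an extra unpaired 5′-phosphorylated deoxyuridine on the labelled downstream strand, and use UDG alone to create a dangling dRP. LigD releases this without synthesis. Retest negative mutants there beside wild type, and pursue those that still fail.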